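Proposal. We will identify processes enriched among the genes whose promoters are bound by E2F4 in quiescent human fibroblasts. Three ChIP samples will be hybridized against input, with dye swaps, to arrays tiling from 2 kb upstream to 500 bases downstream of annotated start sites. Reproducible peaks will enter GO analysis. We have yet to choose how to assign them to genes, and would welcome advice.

Review. Dye bias is the customary objection to two-color arrays, and your swaps answer it.

Assigning peaks often means consulting an incomplete list of known relationships, and losing whatever it leaves out. With genome-wide binding data, distal peaks that lack an enhancer link get discarded in this way, weakening enrichment unless they are given to the nearest gene.

That loss requires distal peaks, however, and your arrays cannot report any. Every probe lies well within 5 kb of a start site, where proximity is the standard rule anyway. No peak will depend on an enhancer catalog, and there are no enhancer boundaries to choose.

Use ordinary nearest-gene assignment. Give each peak to the closest start site, and test enrichment against the genes represented on the array.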